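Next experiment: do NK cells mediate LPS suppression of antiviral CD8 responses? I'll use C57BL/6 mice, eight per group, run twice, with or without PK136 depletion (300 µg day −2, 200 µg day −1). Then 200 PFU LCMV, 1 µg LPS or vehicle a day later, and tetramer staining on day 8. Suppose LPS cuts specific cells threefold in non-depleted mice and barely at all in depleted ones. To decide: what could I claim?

The comparison I care about is LPS against vehicle within each depletion group. Removing NK cells can itself raise LCMV-specific responses, but the depleted vehicle group accounts for that baseline change. A threefold suppression shrinking to almost nothing is the interaction I'd expect if these cells mediate it.

Could 500 µg of antibody do this independently of depletion, perhaps through Fc receptors? Both depleted groups receive it, so a general effect on priming or virus clearance would largely cancel. It would have to specifically abolish the effect of LPS given two days after the last injection. That amount is modest beside the few milligrams of IgG a mouse roughly carries already, so I think this is unlikely. An IgG2a isotype in the non-depleted groups would be a tidy addition, but I wouldn't discard the result without one.

I also have to consider what PK136 removes. NK1.1 is present on many NKT cells and ILC1s, and some activated CD8 cells acquire it. Direct loss of responding CD8 cells would tend to lower counts and would be visible in the depleted vehicle group, so it explains a rescue poorly. The other NK1.1-positive populations can't be formally excluded, but conventional NK cells are the likeliest mediators, since LPS activates them through cytokines and they can kill activated T cells during LCMV infection.

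I'd claim that LPS suppression of the day 8 virus-specific CD8 response depends largely on NK1.1-positive cells, supporting NK-cell mediation in this model. I'd base that on the LPS-by-depletion interaction in log-transformed absolute tetramer-positive counts, with depletion confirmed by NKp46 or CD49b staining. The experiment wouldn't establish whether NK cells kill the CD8 cells directly or act through another cell type.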